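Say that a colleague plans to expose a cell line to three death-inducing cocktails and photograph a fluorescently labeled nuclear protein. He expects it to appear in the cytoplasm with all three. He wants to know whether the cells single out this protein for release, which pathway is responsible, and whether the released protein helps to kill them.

Images of one protein can look the same whether it leaves the nucleus alone or in company. In cultured cells, a protein can do the first in one death setting and the second in another. This is known for just one receptor pair, so he must find out how his own protein behaves.

**1. What should he image?**

He should image his target and a nuclear paralog under vehicle and all three cocktails, since a comparison under one says nothing certain about the others. He first establishes where both proteins rest in this line, so that an existing cytoplasmic pool is not mistaken for release. He keeps cells, labeling and timing alike across treatments, as a mismatch could pass for an effect of the stimulus. He samples several times before the cells rupture.

**2. How should he read each outcome?**

If only the target moves, release is selective relative to that paralog, for that cocktail and line. If both move, he adds an inert nuclear reporter. Escape of the reporter points toward general leakage or transport failure, while retention points toward shared regulation. If neither moves, he verifies that the cocktail worked and looks later. If the proteins cannot be compared, he describes localization and states that selectivity was not tested.

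**3. How does he get from there to pathway and function?**

Where release is selective, he narrows down the pathway with single ingredients, inhibitors and mutants. He scores release and death separately, because release need not depend on death.

Function needs its own experiment, even for cocktails that move both proteins, since a protein released without selectivity can still act. He should deplete the target, measure death under each cocktail, and then test whether a cytoplasmic mutant restores any response that was lost.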